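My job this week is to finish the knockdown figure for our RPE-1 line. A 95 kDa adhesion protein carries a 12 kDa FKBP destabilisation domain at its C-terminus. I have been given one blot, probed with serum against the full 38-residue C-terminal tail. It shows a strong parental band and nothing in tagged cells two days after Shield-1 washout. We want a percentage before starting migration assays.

What I lack is evidence that this serum has ever seen the fusion. All 38 residues are still there, but the antibodies might mostly require a free carboxyl end. In that case, boiling in SDS would restore nothing, and I would get this same blot even if the degron did nothing. The failure is thinly documented, so I need a direct check.

I will grow parental and tagged cells with and without Shield-1, then probe twin membranes with the serum and an extracellular-domain antibody. Everything depends on finding a band near 107 kDa with ligand present. If both antibodies find it, either will do. If only the extracellular antibody does, the serum is useful solely for spotting leftover native protein. If neither does, I have not confirmed expression.

Once I can see the fusion, I will calculate 1 − (washout signal / Shield-1 signal) from loading-normalised bands in the linear range. Diluting the ligand-treated tagged lysate will give my detection limit. I will also look for smaller products, since cleavage could free the extracellular domain from its degron.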